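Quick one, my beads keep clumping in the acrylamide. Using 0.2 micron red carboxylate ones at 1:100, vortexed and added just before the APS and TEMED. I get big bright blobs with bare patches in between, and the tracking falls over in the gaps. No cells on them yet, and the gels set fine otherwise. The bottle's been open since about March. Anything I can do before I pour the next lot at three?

Yes, sonicate the beads and remove the remaining clumps before they go in. The likeliest problem is aggregates in the stock, which vortexing won't break up, and you can deal with those in about half an hour.

- Dilute what you need about tenfold in ultrapure water, subtracting that water from your recipe. Avoid PBS, because salt screens the charge that keeps carboxylate beads apart.

- Bath sonicate for 10 to 15 minutes, keeping the water cool.

- Spin for a minute at about 2,000 g and keep the supernatant, where the single beads will stay. A 0.45 micron low-binding syringe filter also works, but make extra to cover losses.

- Mix the beads thoroughly into the degassed acrylamide, then add the APS and TEMED separately, mixing each in quickly, and pour at once.

Before pouring, put a drop each of untreated beads in water, sonicated beads in water and sonicated beads in your acrylamide mix under coverslips and have a look. If only the untreated ones are clumped, you've fixed it. If clumps appear in the mix, salt is the likely cause, so replace any PBS with water or 10 mM HEPES. If all three look fine but the gel still has blobs, they're forming during polymerisation, so use fresh 10% APS at about 1:200 to 1:100 and don't let it sit unmixed in the tube.

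If they stay clumped in water after sonication, the bottle may have frozen, partly dried or become contaminated. Being open since March shouldn't matter in itself if it was kept in the fridge. Order another and use the filtered beads for today.

Removing clumps costs you some beads, so pour a couple of gels at 1:50 alongside the 1:100 ones. Let them set with the future cell surface facing down, which can help a little with bead density there. Then image that surface and choose whichever dilution gives you roughly ten beads in every tracking window.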